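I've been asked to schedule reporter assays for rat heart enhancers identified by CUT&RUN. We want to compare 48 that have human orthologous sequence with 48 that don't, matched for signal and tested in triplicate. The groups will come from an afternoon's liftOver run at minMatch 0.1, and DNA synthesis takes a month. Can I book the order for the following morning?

That depends on when the labels are trustworthy, and one label would mean only that a single search came back empty. Searches trade completeness for speed and specificity, each in its own way, so a group chosen from one search's blanks tends to contain members of the opposite group.

Here, enhancers with human orthologues that the chains missed would be ordered as lacking them. This happens with mouse and human, and rat is about as distant from us, so I expect it too, at a rate I'll have to check. It could blur a real difference, and extra replicates would only measure the mislabelled constructs more precisely.

The order must wait for a second, independently built alignment, since loosening liftOver can't supply missing chains. I'll convert to the assemblies in Ensembl's mammalian EPO and query every enhancer, counting one base aligned to a human base as a placement. I'll compare the results enhancer by enhancer, even if the totals match, and check gene order around some rescues. Only enhancers that fail in both sources will be eligible for the second 48, and I'll book synthesis once that list exists.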